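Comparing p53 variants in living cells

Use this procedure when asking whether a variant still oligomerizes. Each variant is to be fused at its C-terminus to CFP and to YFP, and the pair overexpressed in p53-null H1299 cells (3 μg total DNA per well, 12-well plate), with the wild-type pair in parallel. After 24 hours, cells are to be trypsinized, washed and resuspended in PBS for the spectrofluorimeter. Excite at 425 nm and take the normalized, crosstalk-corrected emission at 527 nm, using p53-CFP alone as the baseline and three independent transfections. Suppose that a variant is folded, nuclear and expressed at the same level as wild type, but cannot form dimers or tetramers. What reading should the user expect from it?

Expect a reading near the p53-CFP baseline. Energy transfer requires CFP and YFP to lie within about 10 nm of each other, and a variant that stays monomeric does not hold them together.

Overexpression could in principle produce transfer through crowding or aggregation. However, even at a generous nuclear concentration of roughly 10 μM, molecules are about 50 nm apart, against a half-maximal transfer distance of about 5 nm. Chance proximity would then give roughly 1% transfer or less, and substantial bystander transfer would need concentrations approaching the millimolar range. The tags' own weak affinity adds little at these levels. Aggregation is chiefly a property of destabilized p53 mutants, and this variant is folded. Its matched expression and location also mean that it is no more crowded than wild type.

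Once CFP bleed-through and direct YFP excitation are corrected for, the variant should show little or no sensitized emission at 527 nm across the three transfections, clearly below the wild-type pair. Score this as loss of oligomerization.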